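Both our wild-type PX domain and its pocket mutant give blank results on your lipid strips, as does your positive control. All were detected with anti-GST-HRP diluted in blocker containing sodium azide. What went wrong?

The azide is almost certainly responsible. It inhibits horseradish peroxidase, so the antibody can bind normally and still produce no signal. Because the positive control also failed, these strips tell you nothing yet about either PX protein.

Make fresh blocker and wash buffer without azide, and dilute the conjugate again from its original stock. Before using more strips, spot about 100, 10 and 1 ng of each GST fusion, including the control, onto two scraps of nitrocellulose. Dry and block them, then probe one with the old antibody dilution and one with the new. Signal with only the new dilution confirms the diagnosis. If both are blank, add a little freshly diluted conjugate directly to your ECL substrate and image it. No light means that the conjugate or substrate needs replacing, whereas light points to a problem with tag recognition.

For the repeat, block fresh strips for an hour in 3% fatty acid-free BSA in TBS with 0.1% Tween 20. Incubate with protein at 0.5 to 1 µg/ml in the same blocker for an hour at room temperature, then wash three times for ten minutes. Add anti-GST-HRP at its recommended dilution for an hour, wash again and develop. Include the positive control and GST alone, and expose wild type and mutant together. If the original strips are still wet, you can wash and reprobe them, but treat the result as preliminary because bound protein may have been lost.

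Should the control work while wild type stays blank, try freshly thawed protein at 2 to 5 µg/ml overnight at 4°C, and check on a gel that the fusion is intact. Some PX domains bind poorly to dried lipid, so liposome sedimentation with 3 to 5% PI3P, or your expected ligand, is the best fallback and a useful confirmation of any mutant defect.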